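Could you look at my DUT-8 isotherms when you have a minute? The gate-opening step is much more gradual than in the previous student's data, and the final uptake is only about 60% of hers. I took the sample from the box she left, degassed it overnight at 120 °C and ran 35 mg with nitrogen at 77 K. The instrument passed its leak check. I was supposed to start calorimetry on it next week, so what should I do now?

From your description, I suspect the sample has aged or been cycled, so only part of it still opens. I would start a fresh batch now and hold off on calorimetry with this one. Your 35 mg should be ample for such a porous material.

These are the causes I would consider, likeliest first:

1. The powder may have deteriorated in storage. Moisture can damage DUT-8, particularly once activated, which lowers capacity and smears the step. Hydrolysed material needs replacing.
2. It may be a used portion or a different batch. Cycling breaks up the crystals and tends to raise and spread the opening pressure, while submicron crystals of the nickel form can stay permanently open. Check her notebook and look for unused material stored under solvent.
3. Your activation may differ from hers. Degassing at 120 °C is not unusual, but it can leave DMF behind without prior solvent exchange. Wash with fresh DMF, exchange with dry dichloromethane over three days, then evacuate at room temperature and finish with her heating protocol.

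First, check that you used the degassed mass and her equilibration settings, because gate opening is slow and rushed points can mimic both symptoms. Then overlay the isotherms. Extra uptake before the gate suggests a permanently open fraction, while uptake still climbing near saturation suggests incomplete opening. A flat, low plateau points to damaged or blocked material.

The quickest experiment is powder diffraction on one dry portion and one soaked in DMF, which should reopen healthy material. Compare both with her patterns. Broad, weak peaks after soaking suggest damage, while a sharp open-phase pattern makes reactivation worthwhile. TGA will reveal leftover solvent, and SEM will show cracking or a size difference.

Go ahead once a portion reproduces her step and comes within roughly 10% of her uptake. Otherwise, allow one to two weeks for the new batch. Store it under argon, avoid grinding, and reserve uncycled powder for calorimetry, since the first opening often differs from later ones.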